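Little fluorescence seems to mean little infection in a well containing a glowing reporter virus. Yet when the virus fuses and kills cells, the worst affected stop glowing. Some stay attached, and a nuclear stain reveals them as clusters.

Similarly, a fall in marrow cells bearing the protein CD201, hours after inflammation begins, looks like a loss of stem cells. They have merely lowered that protein, and other markers still find them. Both errors come from relying on a signal that the insult itself removes.

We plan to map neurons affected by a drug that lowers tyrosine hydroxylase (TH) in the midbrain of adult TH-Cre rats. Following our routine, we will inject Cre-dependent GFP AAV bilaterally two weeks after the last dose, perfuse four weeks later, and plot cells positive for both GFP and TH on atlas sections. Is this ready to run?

This plan also recognises cells by something that the treatment suppresses, so it will tend to lose the strongest responders. Requiring TH is like requiring fluorescence or CD201, and would make the drug look milder. Cre may offer a second way to find the cells, but it shares TH's regulation, so delay matters.

In young mouse cortex, neurons that recently lost detectable marker transcript and protein can retain Cre, and a promptly injected, fast virus labels them without a reporter allele. Whether rat midbrain allows this, and for how long, needs testing before the run.

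1. Stain treated and control rats for Cre with TH protein, and separately TH transcript, at the end of dosing and on later candidate injection days.
2. Choose a day when total Cre counts are stable and the TH-negative fraction is raised. If there is none, inject earlier or use a permanent lineage label.
3. Use a fast vector, such as herpes simplex, with Cre-negative rats as leak controls.
4. Plot all green cells, and only then score TH.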